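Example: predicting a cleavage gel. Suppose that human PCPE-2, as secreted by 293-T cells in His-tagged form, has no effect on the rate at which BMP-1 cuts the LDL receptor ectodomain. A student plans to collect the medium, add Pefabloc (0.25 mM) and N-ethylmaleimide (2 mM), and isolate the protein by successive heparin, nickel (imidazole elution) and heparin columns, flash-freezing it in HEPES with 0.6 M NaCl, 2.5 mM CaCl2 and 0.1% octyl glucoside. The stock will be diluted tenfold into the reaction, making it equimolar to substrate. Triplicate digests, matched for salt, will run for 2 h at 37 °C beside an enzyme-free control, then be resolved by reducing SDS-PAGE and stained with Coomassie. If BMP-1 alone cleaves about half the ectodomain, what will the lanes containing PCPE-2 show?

The prediction depends on whether the material reaching the digest still behaves like secreted PCPE-2. In the medium, it first meets two covalent reagents. N-ethylmaleimide targets free thiols, but the cysteines of the CUB and NTR domains are paired in disulfides. Pefabloc can modify occasional side chains, but this is unlikely to create an inhibitor. Protein lost on the columns or aggregated during freezing would mainly reduce the amount of an already inactive additive.

The next question is what travels with it. Imidazole and leached nickel could interfere with a zinc protease such as BMP-1, but both largely wash through the final heparin column while PCPE-2 stays bound. Free Pefabloc and N-ethylmaleimide face three rounds of binding and washing, and neither targets the metalloprotease active site. An inhibitory host protein would have to survive both kinds of affinity selection and remain at a level comparable to the enzyme after dilution, which nothing here suggests.

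The storage buffer does reach the reaction, contributing 60 mM NaCl, 0.25 mM calcium and 0.01% octyl glucoside. Salt is matched, and the calcium increment is small in a normal calcium-containing digest. The detergent is about 0.34 mM, roughly sixty- to seventyfold below its critical micelle concentration, so it is unlikely to unfold or sequester either enzyme or substrate. Finally, reduction and SDS separate the cleavage products and dissociate any noncovalent complexes, so binding to PCPE-2 would not hide them.

The PCPE-2 lanes should therefore show about half the ectodomain cleaved, with the same fragments at about the same intensities as with BMP-1 alone. The intact band should be about half as strong as in the enzyme-free control. The expected difference is an added PCPE-2 band at roughly 50 to 55 kDa, which should be excluded when quantifying receptor cleavage.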